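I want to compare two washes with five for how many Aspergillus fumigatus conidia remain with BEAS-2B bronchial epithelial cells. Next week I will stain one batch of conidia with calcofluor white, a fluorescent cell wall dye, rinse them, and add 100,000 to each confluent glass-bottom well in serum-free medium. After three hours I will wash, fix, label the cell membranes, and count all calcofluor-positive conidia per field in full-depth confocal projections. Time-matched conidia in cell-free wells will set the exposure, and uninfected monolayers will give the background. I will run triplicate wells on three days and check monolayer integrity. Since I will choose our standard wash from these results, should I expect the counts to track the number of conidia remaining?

The number I would get from each field is a tally of blue objects bright enough to stand above the monolayer background. Could a conidium remain after washing and still be missed? Resting conidia stain modestly because their outer coat limits access to the wall polysaccharides, and by three hours some may begin to swell. But the exposure is set on conidia of the same batch and age, so both effects are accommodated. Three hours in serum-free medium is also too short for appreciable germ tube growth, so each spore should remain one object.

What about conidia that the cells swallow? Calcofluor does not readily cross intact membranes, which is why adding it after infection marks only external spores. Here it goes on beforehand and travels inside with the wall. The cell-free wells cannot reproduce an acidic phagosome, so I am relying on the label lasting there. However, wall-bound calcofluor generally remains visible on ingested fungi over a few hours. Uptake also precedes washing, so both groups should hold the same internal population, and modest dimming would not create a difference between them.

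Could the projection merge neighbors? Even in a small well of about 0.3 square centimeters, 100,000 conidia amount to one per 300 square micrometers. Each covers roughly five to seven square micrometers, giving about two percent coverage before any are washed off. Chance overlap should therefore be minor, and the full-depth stacks will capture spores above and within the cells.

Might five washes lower the count for some other reason? The conidia have already been rinsed and then soaked for three hours, so three more brief washes should remove little additional dye. They could strip epithelial cells along with their spores, but the integrity check would reveal that, and repeating on three days will show how much handling varies.

Yes, I am fairly confident that the counts will track the conidia remaining, attached and internalized together. Go ahead as planned.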